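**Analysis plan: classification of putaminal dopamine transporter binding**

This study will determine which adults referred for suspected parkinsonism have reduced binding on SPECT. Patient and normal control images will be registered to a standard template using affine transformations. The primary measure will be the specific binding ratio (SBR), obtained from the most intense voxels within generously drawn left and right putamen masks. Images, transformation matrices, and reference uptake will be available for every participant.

The number of voxels averaged will be individualized as **N = round((10,000 mm³ / voxel volume) × DET^0.6)**. A common count is unsuitable because striatal volume varies approximately with intracranial volume^0.4. Affine normalization consequently overenlarges the striata of small-headed participants, confining a common count to peak uptake and potentially masking disease.

DET will be the absolute determinant of the 3 × 3 linear part of the native-to-template transform, in millimeter coordinates without voxel scaling. We will verify that DET rises as head size falls and that all masks are substantially larger than the maximum N.

SBR will equal the mean of the N hottest voxels divided by reference uptake, minus 1. The lower side will determine classification, using limits newly derived from identically processed controls.

Because support across cameras and reference regions is limited, we will also calculate fixed-count values as a check. We will assess whether scaling weakens the positive relation between control SBR and DET, narrows the control distribution, and improves separation from visually reduced scans. Some residual dependence is anticipated.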